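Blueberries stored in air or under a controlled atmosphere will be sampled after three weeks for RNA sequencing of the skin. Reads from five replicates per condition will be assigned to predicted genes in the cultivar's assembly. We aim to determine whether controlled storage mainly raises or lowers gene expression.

Some annotations, including soybean Wm82.a2, list ribosomal DNA segments as genes, so uneven rRNA carryover can send a whole block through standard filters in one direction. Because we do not know whether this applies to our assembly, we will first align predicted transcripts to nuclear and organellar rRNAs and flag those reaching roughly 90% identity over 100 bases. We will normalize and test with and without these models and report both tallies of raised and lowered genes. Conclusions about the dominant direction will rest on the analysis that excludes them.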